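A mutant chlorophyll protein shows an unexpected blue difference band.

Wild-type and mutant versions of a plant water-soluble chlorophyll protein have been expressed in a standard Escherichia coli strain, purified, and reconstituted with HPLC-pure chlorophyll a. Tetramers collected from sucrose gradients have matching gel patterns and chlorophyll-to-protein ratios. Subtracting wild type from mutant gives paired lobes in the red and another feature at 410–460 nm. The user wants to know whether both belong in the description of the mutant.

The likely explanation is that the substitution has changed the chlorophyll's surroundings. Chlorophyll a absorbs in both the blue and the red, so one altered binding site can affect both regions.

Begin by considering where the pigments came from. In photosystems isolated from thylakoids, a feature at 350–520 nm may reflect unequal carryover of loose carotenoid, and both samples should go through a further gentle gradient to see whether it persists. Here the expression host makes no carotenoids, and the only pigment supplied was pure chlorophyll a. That source of error is absent, so proceed with direct subtraction as follows.

1. Bring both samples to an absorbance of about 0.5–0.8 at the red maximum, checking that the blue peak is also within the instrument's linear range.
2. Scan from 350 to 750 nm at the same temperature, against blanks containing the same buffer and sucrose concentration as the samples.
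3. Correct the baselines. If a trace slopes upward toward the blue because of turbidity, clarify the sample and scan it again.
4. Divide each spectrum by its integrated absorbance over 550–750 nm. The chlorophyll contents match, so no adjustment for pigment number is needed.
5. Subtract the scaled wild-type trace from the scaled mutant trace.
6. Treat independent wild-type reconstitutions in the same way and subtract them from each other. Retain the mutant features that clearly exceed these control differences.

Read neighbouring lobes of opposite sign as a displaced band, which has moved toward the positive lobe. A central trough with positive wings suggests broadening. If the 410–460 nm feature passes the comparison in step 6, report it as a change in the chlorophyll Soret band alongside the change in the red band. The existing tetramer fractions are adequate for both assignments.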